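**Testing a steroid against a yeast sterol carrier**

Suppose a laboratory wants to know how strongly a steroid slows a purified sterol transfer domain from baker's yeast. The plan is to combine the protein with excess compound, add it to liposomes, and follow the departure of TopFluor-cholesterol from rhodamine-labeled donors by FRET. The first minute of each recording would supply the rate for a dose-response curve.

A first-minute rate could mistake a passing stall for lasting inhibition. Human Aster-A and Aster-B domains premixed with excess dehydroepiandrosterone pause before rapidly transferring TopFluor-cholesterol between DOPC liposomes. The pause grows with dose, while sustained inhibition remains partial. Exposing the liposomes to steroid first nearly removes it. For a yeast protein, this is a reason to compare addition orders before trusting premixing.

1. Prepare donors containing 0.5% each of TopFluor-cholesterol and rhodamine lipid. As a starting point, use donors and acceptors at 8 µM lipid each and protein at 125 nM.
2. Test two or three doses both ways. In one set, premix steroid and protein. In the other, incubate steroid with liposomes for two minutes and add protein last. Give each set vehicle and protein-free controls with equal solvent.
3. Take a baseline, then read every ten seconds for at least ten minutes after protein addition. Extend any run that is still stalled or gaining speed.
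4. Divide by the baseline signal and examine each complete curve. Transfer lowers sensitized rhodamine emission, so a lag appears as a shoulder before a steeper fall.
5. Where there is no lag, subtract the matching protein-free slope from the initial slope to obtain v. Inhibition is 1 − v(compound)/v(vehicle).
6. Where there is a lag, report the steepest slope and, separately, the time from protein addition until that tangent intersects the baseline.
7. Confirm binding without membranes, for instance by competitive fluorescence polarization, since tight binders may inhibit only partly.

If neither order lags, initial rates are suitable. If both do, check the vehicle trace, mixing and solubility, then try a longer incubation with liposomes. When only premixing lags, build the dose-response curve with protein added last, holding the lipid concentration constant throughout.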